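An organic film just two nanometres thick can be grown on graphite from flowing reagents. Slow the flow too much and it comes out thinner, probably because byproduct iodine lingers and destroys the radicals that build it. The general point is that poorly exchanged liquid lets a process feel its own products.

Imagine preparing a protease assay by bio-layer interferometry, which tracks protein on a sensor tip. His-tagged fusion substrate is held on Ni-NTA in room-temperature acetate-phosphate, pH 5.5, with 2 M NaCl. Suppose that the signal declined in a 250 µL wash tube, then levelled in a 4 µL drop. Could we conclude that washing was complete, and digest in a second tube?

The levelling would coincide with confinement. The drop resembles the slow stream, and substrate loosened by acid resembles the iodine, except that its lingering is useful, since it probably rebinds. A second tube would restart the loss, and about 2.5% per minute would be wrongly credited to the enzyme.

At this pH, substrate leaches in tubes while net loss essentially stops in drops, so stay in the drop position. Give the sensor 60 seconds in the wash tube and 30 seconds in a fresh drop. From that level baseline, replace the liquid with 4 µL of protease and measure the initial fall.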